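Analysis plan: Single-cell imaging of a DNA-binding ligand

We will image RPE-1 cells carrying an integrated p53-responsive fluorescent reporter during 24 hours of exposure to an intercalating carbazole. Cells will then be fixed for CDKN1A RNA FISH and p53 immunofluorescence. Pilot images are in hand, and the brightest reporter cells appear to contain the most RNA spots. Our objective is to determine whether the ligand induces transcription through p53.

Primary comparison. Inference will rest on induction in wild-type versus matched p53-knockout cells. Correlation among imaging channels is insufficient, because histone eviction can activate both reporter and endogenous gene without p53, even while p53 accumulates. Knockout clones will be pooled, and protein loss confirmed after treatment, since basal staining is faint.

Controls. Bleomycin, which damages DNA without displacing histones, must activate the reporter only in wild-type cells for a run to be accepted. Aclarubicin should activate it in both genotypes.

Quantification. Across closely spaced doses, we will average background-corrected fluorescence and spot counts per cell for each well. For each genotype we will report treated divided by vehicle and treated minus vehicle. Knockout can lower basal reporter output several hundredfold, so ratios will be calculated only where readings exceed autofluorescence.

Decision rule. Abolished induction will be called p53-dependent. Persistent induction will indicate a p53-independent component, without excluding a p53 contribution, and will prompt micrococcal nuclease and comet assays.

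Limitation. Published findings on this effect are inconsistent, so the aclarubicin wells will check whether it occurs in our line.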